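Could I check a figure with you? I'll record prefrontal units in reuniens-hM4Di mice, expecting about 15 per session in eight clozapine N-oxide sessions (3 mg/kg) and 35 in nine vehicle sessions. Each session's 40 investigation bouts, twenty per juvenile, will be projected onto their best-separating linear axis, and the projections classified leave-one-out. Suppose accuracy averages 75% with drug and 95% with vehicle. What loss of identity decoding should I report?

Let's follow one neuron through a session. It fires a little more on some bouts and less on others as the mouse sniffs, turns and habituates, even if it carries nothing about identity. When we choose the best-separating axis using all 40 labelled bouts, any accidental match between those fluctuations and the juvenile earns that neuron a weight. Leaving out a bout afterwards does not undo this, because that bout has already helped choose the axis.

How large is that effect? With 40 bouts and pure noise, a linear fit explains on average the number of neurons divided by 39 of the label variance. For 15 neurons that is about 38%, giving very roughly 75–80% classification accuracy. For 35 neurons it is about 90%, giving accuracy close to 100%. We could therefore get essentially both of our figures with no identity information at all. The bias does not cancel between treatments, because it grows with unit count.

We also need to ask why the drug sessions have fewer neurons. If cells become quiet as the drug takes effect and drop below our inclusion threshold, the difference could be partly biological. If it reflects electrode yield, it is simply sampling. Either way, even a properly validated decoder usually benefits from more informative cells, so a 15 versus 35 comparison cannot isolate the quality of the code.

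We should report no loss estimate from these numbers, since the 20-point gap is about what the procedure generates by itself. We need to refit the axis and any scaling inside each training fold, preferably with regularisation and held-out blocks of time, and repeatedly subsample sessions to a common unit count. We then run shuffled labels through the whole pipeline to check that chance is near 50%. The remaining drug versus vehicle difference is the figure to report, and it may be zero.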